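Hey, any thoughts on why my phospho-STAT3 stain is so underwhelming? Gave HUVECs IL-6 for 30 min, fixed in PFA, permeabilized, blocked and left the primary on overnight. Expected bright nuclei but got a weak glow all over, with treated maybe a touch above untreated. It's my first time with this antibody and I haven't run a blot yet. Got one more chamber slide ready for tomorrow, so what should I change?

Add a cold methanol step after the PFA. Assuming you permeabilized with Triton or saponin, that's the likeliest problem, because many phospho-STAT3 Tyr705 antibodies need methanol to stain well. Weak stimulation comes a close second, as HUVECs have gp130 but little IL-6 receptor. I'd fix both tomorrow.

1. Rest the cells for two to four hours in basal medium with 0.5 to 1% serum and no growth supplements, to lower the baseline. HUVECs tolerate overnight serum withdrawal poorly.
2. Give 20 to 50 ng/ml IL-6 plus 100 ng/ml soluble IL-6 receptor for 15 to 20 minutes. Oncostatin M at 10 to 20 ng/ml is an excellent positive control, and a substitute if you can't borrow the receptor.
3. Fix immediately in 4% PFA for 15 minutes, wash, then add 100% methanol at -20°C for ten minutes. Check that the chambers tolerate it, and rinse without letting the cells dry.
4. Block in 5% normal serum or BSA for an hour, then incubate overnight at 4°C at the datasheet dilution, often around 1:100. Check tonight that your antibody is against Tyr705 and validated for immunofluorescence.

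If you have eight wells, run untreated, IL-6 alone and IL-6 plus receptor with each permeabilization method, then use the last two for oncostatin M and no primary, both with methanol. For a mixed slide, add prechilled methanol on ice so the other wells don't freeze. With fewer wells, use methanol throughout. Compare nuclear intensity within DAPI masks at identical exposures.

If methanol alone rescues the signal, it was the staining. If only the receptor or oncostatin M wells light up, it was the stimulus.

If you have spare cells, treat them in parallel and lyse with phosphatase inhibitors for a phospho and total STAT3 blot. Should the slide stay flat, a strongly induced band means you need a different antibody for staining, while no induction means trying fresh cytokine and a known positive lysate.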